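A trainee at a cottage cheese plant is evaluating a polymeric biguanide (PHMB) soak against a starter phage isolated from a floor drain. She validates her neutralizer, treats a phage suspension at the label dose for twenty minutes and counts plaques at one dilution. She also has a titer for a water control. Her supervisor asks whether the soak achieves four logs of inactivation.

**1. Why might comparing her two titers mislead her?**

PHMB can draw undamaged phages into bundles that produce one plaque apiece. Bundles of ten would look like 90% kill with every phage still infectious. Her validation cannot reveal this, as it never puts phage in working sanitizer.

**2. What should she do before answering?**

She should run three trials, sampling at 0, 2, 10, 20 and 30 minutes and plating serial tenfold dilutions beyond the first she expects to be empty. Each dilution gets its own titer. The warning signs are dilutions that disagree beyond counting error and titers that bounce back by more than the control fluctuates. The effect is documented only sparsely, so her own plates must guide her.

**3. What can she then report?**

If either sign recurs, she reports suspected aggregation and no kill figure. Her highest well-supported titer at twenty minutes or later gives minimum survival, and anything above one ten-thousandth of the control fails the soak. Consistent data permit a log reduction in plaque-forming units, although distinguishing destruction from stable bundles calls for electron microscopy.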